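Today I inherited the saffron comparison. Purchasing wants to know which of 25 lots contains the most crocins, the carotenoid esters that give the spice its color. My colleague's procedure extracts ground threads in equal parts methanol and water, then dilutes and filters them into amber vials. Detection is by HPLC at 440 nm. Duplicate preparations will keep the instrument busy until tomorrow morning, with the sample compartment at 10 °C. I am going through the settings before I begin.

Does an overnight wait in the cold matter for these esters? It would for something like zeaxanthin dipalmitate. Its fatty acid chains make it so apolar that it can apparently crystallize from a chilled injection solvent after dissolving perfectly at the bench. The remedy there is a 20 °C compartment, with an antioxidant to deal with oxidation.

What decides the matter is solubility, and this procedure extracts the pigments into a solvent that is half water. Crocins are sugar esters and dissolve readily in it. I have no reason to expect diluted crocins to come out of solution at 10 °C, whereas I do know that heat and light degrade them. My colleague's setting is the sensible one.

I will therefore keep both the cooling and the amber glass. I will randomize the preparations and repeat a reference extract through the night, as I would for any long sequence. Tomorrow I can integrate the crocin peaks, apply the calibration and dilution factors, and rank the lots by content per gram of dry saffron.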